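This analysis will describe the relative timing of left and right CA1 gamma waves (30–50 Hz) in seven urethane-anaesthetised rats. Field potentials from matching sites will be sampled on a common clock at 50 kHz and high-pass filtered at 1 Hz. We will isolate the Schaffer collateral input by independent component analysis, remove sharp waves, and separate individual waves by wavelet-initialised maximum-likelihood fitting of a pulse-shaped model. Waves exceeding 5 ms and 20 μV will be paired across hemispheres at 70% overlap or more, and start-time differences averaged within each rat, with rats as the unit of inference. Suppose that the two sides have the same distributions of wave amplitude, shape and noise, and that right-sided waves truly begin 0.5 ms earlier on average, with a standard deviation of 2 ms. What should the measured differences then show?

Let's walk along the chain and ask what could shift one side relative to the other. Urethane alters the rhythm, but the stated lead already belongs to the anaesthetised animal. Electrodes and filters can shift phase: a simple 1 Hz high-pass advances a 40 Hz signal by roughly 0.1 ms. It does so on both sides, however, so only a small mismatch could survive subtraction. The common clock removes drift, and its 0.02 ms steps are 25 times finer than our lag.

Next we consider whether extraction moves the onsets. Component analysis weights channels without delaying them, and removing sharp waves selects which periods we describe. Fitting a pulse to overlapping waves can place starts early or late, especially for small waves near threshold. That would create a false lag if one side were larger, steeper or noisier. Here those distributions match, so the average bias cancels and we are mainly left with extra scatter.

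Finally, pairing could trim away large lags. For gamma waves lasting roughly 20 to 30 ms, 70% overlap permits offsets of about 6 to 9 ms. Our true differences are centred at 0.5 ms with a standard deviation of 2 ms, so nearly all fit inside. Unusually brief waves face a tighter window, and occasional wrong pairings could dilute the mean, but these should cause modest shrinkage without reversing its sign.

We should therefore measure a right-sided lead close to 0.5 ms on average, perhaps slightly less. Individual differences should spread by about 2 ms, or somewhat more with fitting noise, with the right leading in roughly 60% of pairs and the left in 40%. Averaging many pairs should reveal the small offset within rats, while its confidence interval will depend on how consistent the seven animals are.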